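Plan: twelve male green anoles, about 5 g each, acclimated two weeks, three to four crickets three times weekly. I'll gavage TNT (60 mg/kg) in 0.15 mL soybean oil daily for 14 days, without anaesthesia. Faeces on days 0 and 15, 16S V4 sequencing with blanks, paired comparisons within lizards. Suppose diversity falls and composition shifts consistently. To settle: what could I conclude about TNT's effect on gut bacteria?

I could conclude only that the community changed during the dosing regimen; I could not attribute the change to TNT.

The oil is the main obstacle. For a 5 g anole, 0.15 mL is 30 mL/kg and roughly 5 kJ daily, probably more energy than the crickets supply. That much fat could alone lower diversity and shift composition consistently by changing bile flow, gut transit and appetite. Pairing cannot separate it from TNT, because both start together, along with daily restraint. Blanks address only contamination.

I'll randomize lizards to TNT or oil-only gavage, cut the volume to about 0.025 mL if formulation allows, and compare the changes between groups.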